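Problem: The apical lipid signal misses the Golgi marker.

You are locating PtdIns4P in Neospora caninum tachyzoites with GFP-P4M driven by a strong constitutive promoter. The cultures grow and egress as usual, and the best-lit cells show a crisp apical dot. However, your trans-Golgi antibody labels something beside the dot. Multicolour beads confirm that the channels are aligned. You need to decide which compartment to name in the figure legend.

These images come from a protein that occupies the lipid while the cell is using it. In the related parasite Toxoplasma, plentiful P4M induces an apical cluster of small vesicles containing dense granule cargo, probably by sequestering PtdIns4P. Growth and egress stay normal, so neither validates the dot. Neospora needs its own check, and the first step matters most.

1. Stain a granule protein such as GRA3 in probe-free cells, P4M cells and cells expressing non-binding P4M K568A. Using only the cargo channel, score granules as dispersed, clustered or absent in at least 50 vacuoles in each of three replicates. Extra clusters with P4M indicate induction. The mutant losing its own dot would not settle anything.
2. Switch to a weak binder such as GOLPH3, avoiding tandem domains. Group cells by total fluorescence and keep the range with probe-free cargo appearance, since even GOLPH3 can disturb granules when very bright.
3. Compare the probe with both cargo and trans-Golgi staining. An induced dot follows cargo. If you try FAPP1, image it live, because fixation disperses it.
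4. Note cell-cycle stage, as P4M can move to the Golgi at division and leave the cluster behind.
5. Measure cargo secretion at fixed imaging settings. With I as mean intensity, A as area and "membrane" as the vacuole membrane, the secreted fraction is [(I_membrane − I_parasite nucleus) × A_membrane] / [(I_whole vacuole − I_background) × A_whole vacuole]. If Neospora behaves like Toxoplasma, expect to lose about half.
6. Look for undersized vesicles by electron or super-resolution microscopy. For stable lines, add an auxin degron and select with the probe suppressed. Induced clusters should form within hours of auxin withdrawal and clear about a day after its return.

Name only the pools seen with undisturbed cargo, and make no claim about their relative sizes.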